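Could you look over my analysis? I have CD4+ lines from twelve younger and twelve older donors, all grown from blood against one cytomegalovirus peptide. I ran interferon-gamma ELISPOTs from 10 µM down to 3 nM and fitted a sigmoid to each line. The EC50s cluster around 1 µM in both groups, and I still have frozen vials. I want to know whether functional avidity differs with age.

Extend the titration before concluding anything. Your lines are polyclonal, so EC50 reflects the majority of responding cells. A highly sensitive minority barely moves it and instead adds a low-dose tail, which your 3 nM floor and single sigmoid could hide.

Thaw lines at matched expansion and confirm similar specific-cell frequencies. Test 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM, starting near 30,000 cells per well in duplicate, with several no-peptide wells.

Define your primary endpoint now as the lowest concentration giving at least twice background before subtraction, with about five excess spots and the preceding doses also positive. Compare age groups by Mann–Whitney test, tying lines still positive at 10 pM. Report EC50 second.

Then rule out response size, because doubling a response can halve its endpoint without changing avidity. Check that backgrounds are comparable and that tails survive scaling each curve to its maximum.

Evidence for this readout is limited, and your peptide may show no tail, so inspect the raw curves and repeat several titrations.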